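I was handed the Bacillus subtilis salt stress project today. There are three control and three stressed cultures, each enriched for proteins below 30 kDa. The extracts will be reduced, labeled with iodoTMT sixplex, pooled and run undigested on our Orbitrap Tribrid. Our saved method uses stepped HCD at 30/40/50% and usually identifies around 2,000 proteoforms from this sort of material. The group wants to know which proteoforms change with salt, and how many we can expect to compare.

I can't promise anything near 2,000. An intact protein needs far more energy to shed its reporters than to give good sequence fragments, so the saved method would identify plenty of proteoforms with empty channels. Perhaps a quarter of those carrying a label would have all six. Their ratios could look fine, which would hide the loss from me.

The main change is therefore to fragment every precursor twice, with CID at 25% normalized energy for its identity and HCD at 80% for its reporters. That will cost about 30% of my identifications.

My forecast is identifications × fraction containing cysteine × reporter completeness. I'll assume 0.4 for cysteine, since short bacterial proteoforms often have none. The saved method gives 2,000 × 0.4 × 0.25 = 200, while two scans give 1,400 × 0.4 × 0.6, or about 340. That is the estimate I'll pass on.

The rest of my setup follows.

1. I'll isolate at 2 m/z. Going wider adds compression, and going much narrower loses signal for little benefit.
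2. I'll step FAIMS compensation voltages to gain quantifications and reduce interference, remembering that more negative values favor smaller species.
3. In FLASHDeconv, I'll combine reporters from all scans, identified or not, whose deconvolved precursor masses agree within 10 ppm and 30 seconds.
4. I'll compare only cysteine-containing proteoforms with six reporters. Reporters on anything without cysteine point to co-isolation.
5. If the list is too short, I'll fractionate the pool, though doubling it could take seven or eight times the instrument hours.

These energies have little testing behind them, and the rates come from one instrument. I'll count completeness among cysteine-containing identifications in a pilot and redo the forecast. To check compression separately, I'll mix one proteome labeled at known ratios into another labeled evenly.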